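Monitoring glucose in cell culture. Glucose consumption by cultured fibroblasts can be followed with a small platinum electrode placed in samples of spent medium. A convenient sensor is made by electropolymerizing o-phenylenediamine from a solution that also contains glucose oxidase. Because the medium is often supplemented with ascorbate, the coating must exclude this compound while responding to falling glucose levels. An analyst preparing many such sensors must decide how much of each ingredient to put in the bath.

The more consequential choice is usually the monomer concentration. A barrier forms from only a few millimolar, but entrapment of active enzyme may require far more. Dilution can thus remove over nine-tenths of the glucose response without visibly affecting ascorbate rejection, even though the bath becomes proportionally richer in enzyme.

A sound starting bath contains 300 mM monomer and 1 mg/mL enzyme, since five times as much enzyme is unlikely to add sensitivity. The film is grown at +0.7 V versus saturated calomel for 15 minutes. Distilled water is worth trying in place of buffer.

Each candidate recipe is calibrated on several electrodes, and current density is fitted to J = Jmax/(1 + KM/[glucose]). A depressed Jmax suggests enzyme shortage, particularly when peroxide detection is normal but the glucose slope is well below 2% of the peroxide slope. The preferred recipe minimizes ascorbate current divided by glucose current at the concentrations found in spent medium.

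Published experience is not uniform, especially for flow measurements. The analyst should therefore verify the trend by diluting in stages alongside 300 mM controls.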